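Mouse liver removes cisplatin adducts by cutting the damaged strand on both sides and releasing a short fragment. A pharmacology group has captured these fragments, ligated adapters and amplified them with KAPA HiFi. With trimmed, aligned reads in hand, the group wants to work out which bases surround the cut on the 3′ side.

Consider two routes into the library. A ligated fragment carries a real adapter, so trimming exposes its true end. An unligated fragment can amplify if the primer anneals to internal bases resembling the adapter's start. Trimming then removes those bases, leaving a shortened read followed in the genome by adapter-like sequence.

Let m be the misprimed fraction at a given length. Let p be the product of the background frequencies of the adapter's first three bases, about 1/64. If misprimed reads always precede that triplet and genuine reads do so by chance, the matching fraction is

f = m + (1 − m)p.

Thus f/p rises above one with mispriming, most strongly at short lengths. Measure it for each length from strand-correct downstream flanks.

If it is elevated, discarding all matching reads removes the modeled artifact while sacrificing only a fraction p of genuine cuts. Exclude matching background sites to balance that loss. Nothing here reveals how much was truncated, so reads cannot be restored. The model also omits partial matches, so residual adapter-like motifs remain suspect.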